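How can an enzyme seem to disappear while its activity rises? On dying T cells, one antibody almost stops staining the surface protease ADAM10, although the protease cuts more substrate. A newly exposed lipid probably draws the antibody's site against the membrane. Staining depends on exposure as well as amount.

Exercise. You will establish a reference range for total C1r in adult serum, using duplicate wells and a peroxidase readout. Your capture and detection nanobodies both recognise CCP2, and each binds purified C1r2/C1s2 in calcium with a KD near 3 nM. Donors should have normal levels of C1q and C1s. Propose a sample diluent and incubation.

Solution. A total is being inferred from one patch of a molecule that lies against others. Whatever touches that patch can exclude a probe. Here CCP2 is the patch, and C1r's partners in the C1 complex stand in for the membrane, so the range could come out falsely low.

Despite their affinity, CCP2 nanobodies can miss serum C1r even at 1:100, probably because assembled C1 shields it. Dilution is unreliable, but this obstruction can be dismantled by chelating calcium. Use PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA for sera and standards. Dilute sera from 1:100 into the standard range, capture for two hours at 37 °C, and confirm that dilution-corrected concentrations agree.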